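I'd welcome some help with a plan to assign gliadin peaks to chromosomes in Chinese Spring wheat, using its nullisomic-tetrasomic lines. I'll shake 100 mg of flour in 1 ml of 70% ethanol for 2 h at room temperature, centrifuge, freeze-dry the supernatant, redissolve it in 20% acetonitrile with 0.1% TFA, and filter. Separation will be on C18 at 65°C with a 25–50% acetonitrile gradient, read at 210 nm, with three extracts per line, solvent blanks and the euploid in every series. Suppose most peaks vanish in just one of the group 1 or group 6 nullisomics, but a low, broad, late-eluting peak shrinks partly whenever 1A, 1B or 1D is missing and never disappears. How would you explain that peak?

The useful clue is that the peak responds to all three group 1 chromosomes. A single gliadin is encoded on one chromosome and should vanish when that chromosome is absent, as most of your peaks do. A partial loss in each case suggests a mixture with contributions from 1A, 1B and 1D.

One possibility is that several gamma-gliadins coelute, since they are encoded on group 1 and elute late. However, individual gliadins usually give fairly sharp peaks at 65°C, so removing one should tend to remove a distinct feature or shoulder. Overlap could contribute, but it explains a persistently low, broad hump less well.

The other possibility is that your extract contains more than gliadin. Without a reducing agent, 70% ethanol leaves the large glutenin polymers behind but dissolves an appreciable amount of small, disulfide-linked oligomers. These consist mainly of low-molecular-weight glutenin subunits, encoded at Glu-A3, Glu-B3 and Glu-D3 on the group 1 short arms. Their many subunit combinations would elute as a broad, late band, and even a modest share of the extracted protein would account for it. Removing one chromosome takes away some subunits while the others still form oligomers, with the extra homoeologous copies partly compensating. Solvent blanks and repeat extracts would not expose this.

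I would therefore interpret the peak as most likely ethanol-soluble glutenin, under the joint control of 1A, 1B and 1D, and leave it out of the gliadin assignments. To confirm this, collect it and run SDS-PAGE with and without reduction. Glutenin oligomers should give a high-mass smear or ladder that collapses to subunits mostly around 30–45 kDa, whereas coeluting gliadins would run as monomers in both lanes. Your assignments for the sharp peaks that vanish with a single chromosome still stand.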